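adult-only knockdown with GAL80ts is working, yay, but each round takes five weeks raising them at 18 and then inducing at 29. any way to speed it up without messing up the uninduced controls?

Nice! Most of that time is development at 18°C, which you can only shorten a little, so the biggest gain is overlapping rounds.

1. Set crosses weekly and flip the parents every two or three days. After the first wait, you'll have a batch every week.
2. Let parents mate at 25°C for two days, then move them to fresh vials at 18°C, so laying starts promptly.
3. Try rearing one batch at 21°C, which saves roughly five days. Leak can increase, so compare uninduced transcript and phenotype with your 18°C flies before switching.
4. Test three, five and seven days of induction, and use the shortest that gives the full effect.

Avoid 25°C for the progeny, as GAL80ts is partly inactive there. If 21°C leaks, stay at 18°C and rely on staggering.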